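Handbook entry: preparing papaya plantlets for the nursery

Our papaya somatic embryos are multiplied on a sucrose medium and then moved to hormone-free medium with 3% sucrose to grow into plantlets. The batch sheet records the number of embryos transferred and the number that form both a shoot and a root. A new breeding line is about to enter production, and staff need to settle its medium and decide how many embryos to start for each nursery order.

1. Test the conversion sugar before adopting it. In black pepper, sucrose gives acceptable plantlet counts but weak taproots, while glucose gives sturdy roots and much better survival. That evidence is narrow, and some species prefer sucrose or maltose, so papaya needs its own comparison.
2. Prepare at least three vessels with 30 g/L sucrose and three with 30 g/L glucose as the only sugar. Keep everything else alike so that differences can be traced to the sugar.
3. Leave the multiplication medium alone, because a sugar that helps conversion can suppress proliferation.
4. Score taproot thickness, branching and glassiness. The present sheet gives a feeble root the same credit as a strong one.
5. Harden both groups identically and count survivors, since poor roots may cause losses only after potting.
6. Choose the sugar with the higher yield, calculated as the fraction converted times the fraction surviving. This measures what the nursery actually receives.
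7. Divide each order by that yield to find how many embryos to start, so that both losses are covered.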